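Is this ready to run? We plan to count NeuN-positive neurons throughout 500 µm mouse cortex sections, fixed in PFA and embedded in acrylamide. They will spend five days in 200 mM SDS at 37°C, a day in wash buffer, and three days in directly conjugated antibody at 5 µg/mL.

Most people would query the staining time, but three days can suffice at this thickness. I'd question the preparative step that runs long with no shorter version beside it. Pushed far enough, a treatment can undo its own benefit. In yeast, two strong DNA nicks flanking a gene array can add fewer copies than a strong and a weaker one, possibly because simultaneous breaks obstruct repair.

Your long push is the SDS, which could leave central neurons unlabeled and your counts low.

In such sections, labeling can be best after one to two days and already shallower by three, probably through epitope damage. Labs disagree about this, so check first. Clear sections from three mice for one, two, three and five days, stain for 18–24 hours, and image identically. Choose by brightness and the depth where signal halves, however transparent the pieces look.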